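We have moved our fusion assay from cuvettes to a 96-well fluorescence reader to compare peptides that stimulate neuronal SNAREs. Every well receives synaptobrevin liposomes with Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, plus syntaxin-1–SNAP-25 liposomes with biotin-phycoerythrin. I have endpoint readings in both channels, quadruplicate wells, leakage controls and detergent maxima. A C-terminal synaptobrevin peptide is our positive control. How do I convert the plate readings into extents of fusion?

Both lipid and content signals can depend strongly on which liposomes carry which probes, and stimulation by your control peptide is prone to this. A plate reader measures the same bulk signals as a cuvette, and replicate wells all repeat one arrangement. Give half of each plate to the opposite arrangement.

1. Make four batches, calling synaptobrevin liposomes V and their partners T. Give V1 and T2 1.5 mol% of each lipid dye plus trapped Cy5-streptavidin. Trap biotin-phycoerythrin in T1 and V2.
2. Start with 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of each content probe during loading.
3. Check that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. Otherwise, batch differences could mimic asymmetry.
4. Run V1 + T1 beside V2 + T2 for every peptide, across independent preparations. Include 5 µM external unlabeled streptavidin, except in the content signal's detergent calibration wells.
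5. If possible, include Munc18-1, Munc13-1, NSF and αSNAP together as an efficient reference, which should be nearly symmetric.
6. Calibrate lipid FRET in both membrane types at several dye densities. Use E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. From density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at 1.5 mol%.
7. Titrate each content probe against the other. Expect Cy5-streptavidin to saturate near 1:1, while phycoerythrin can still add signal at fourfold excess.

The comparison in step 4 matters most, so report both orientations. Where they differ beyond preparation variability, quote neither, nor their average, as the extent of fusion. Lipid transfer or uneven participation may be responsible, although neither is proven. Where they agree and contents mix, apply your calibration. Each peptide needs its own check because no general correction exists.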